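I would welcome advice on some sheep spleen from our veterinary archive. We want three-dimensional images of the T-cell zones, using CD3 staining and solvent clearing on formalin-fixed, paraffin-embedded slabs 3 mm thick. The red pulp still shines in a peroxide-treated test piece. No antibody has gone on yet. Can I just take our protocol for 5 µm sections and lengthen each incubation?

The useful detail is that your slabs have not yet seen antibody. Spleen is full of blood that peroxide can leave fluorescent, and this is the moment to suppress it with copper. Section protocols usually put that step last. In a cleared slab, doing so would weaken CD3 along with the red pulp, perhaps for good.

Once the bleach is washed out, immerse the slabs in 50 mM ammonium acetate, pH 5, containing 10 mM copper sulfate. Rock them at room temperature, protected from light, for three hours. Give them two PBS changes of an hour apiece and leave them in a third overnight. Only then begin permeabilization, blocking, and staining. You need no second treatment, even if staining takes weeks.

This approach was developed on human material, and reports from elsewhere are inconsistent, so verify it in sheep. Divide one slab into copper and no-copper portions, each with a no-primary control. Keeping exposure constant, look for darker red pulp and undiminished CD3 above background, both superficially and deep inside.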